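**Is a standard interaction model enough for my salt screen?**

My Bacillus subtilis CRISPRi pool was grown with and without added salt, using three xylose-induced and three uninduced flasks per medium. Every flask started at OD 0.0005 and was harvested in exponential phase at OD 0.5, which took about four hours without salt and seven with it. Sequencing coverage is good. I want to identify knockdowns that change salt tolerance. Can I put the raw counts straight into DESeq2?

**Best answer**

Yes. Extra correction becomes a concern when conditions go through different numbers of generations. Depletion need not grow in proportion to generations, so scaling a short screen to match a long one can create false condition-specific hits.

Your flasks all expanded a thousandfold, and log2(1000) is about ten generations. The salted cultures took more hours, but both pools had the same number of doublings over which to lose unfit strains. There is no generation gap to correct, and forcing the two screens into alignment could remove a real, broad effect of salt.

Drop guides with poor uninduced coverage, then fit the raw counts with `~ medium * induction`, using unsalted and uninduced as the reference levels. The interaction estimates how much salt changes each knockdown's log2 fold change. Test it against a meaningful threshold, such as `lfcThreshold=1` with adjusted P below 0.05. Negative values indicate a greater cost in salt.

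Set aside guides that fall to the count floor in both media, since their costs cannot be distinguished. Then confirm your leading candidates with individual growth curves.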